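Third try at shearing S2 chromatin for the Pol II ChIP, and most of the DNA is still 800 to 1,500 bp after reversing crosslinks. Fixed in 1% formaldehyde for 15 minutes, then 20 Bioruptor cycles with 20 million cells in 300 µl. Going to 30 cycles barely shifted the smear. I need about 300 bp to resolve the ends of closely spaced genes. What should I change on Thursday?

Fix less and dilute the cells. A smear that barely moves with extra cycles most likely reflects overcrosslinking. In priority order, I'd change these:

1. Fix for 8 minutes at room temperature in fresh, methanol-free 1% formaldehyde, then quench with 125 mM glycine and wash cold.

2. Isolate nuclei and resuspend 5 to 10 million per 300 µl in buffer with 0.5 to 1% SDS, which greatly helps shearing. Dilute to 0.1% SDS before the IP.

3. Check energy transfer. Use the recommended hard plastic tubes, the correct water level and a 4°C bath without floating ice, on high for 30 seconds on and 30 off.

On Thursday, compare 8 and 15 minute fixations at both 5 and 20 million cells, sampling after 10, 20 and 30 cycles. Reverse crosslinks, treat with RNase and proteinase K, and purify before running the gel. Take the fewest cycles that give mostly 200 to 400 bp, since excess sonication can cost Pol II signal.

If every condition stays large, suspect the Bioruptor and try another machine or a Covaris. Failing that, titrate MNase on fixed nuclei to mostly mono- and dinucleosomes, then sonicate briefly to release them. Freeze spare fixed pellets so you can try this straight away.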